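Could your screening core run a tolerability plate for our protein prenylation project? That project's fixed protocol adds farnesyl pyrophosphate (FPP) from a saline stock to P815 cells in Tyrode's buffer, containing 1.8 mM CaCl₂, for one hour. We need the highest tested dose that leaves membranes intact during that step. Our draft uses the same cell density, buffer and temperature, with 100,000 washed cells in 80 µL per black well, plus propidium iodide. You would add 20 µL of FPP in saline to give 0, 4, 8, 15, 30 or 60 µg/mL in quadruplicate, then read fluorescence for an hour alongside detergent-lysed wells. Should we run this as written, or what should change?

The top dose, 60 µg/mL, is roughly 140 µM FPP, or 14 nmol per well. A hundred thousand cells contain perhaps one or two nanomoles of membrane lipid, so the series runs from about parity to a tenfold excess of amphiphile. Damage is plausible in that range, and its threshold could depend on cell number. That would undermine a screen at an arbitrary density, but yours matches the project's.

Calcium deserves the closest look, because pyrophosphates bind it and can form insoluble complexes. Adding 20 µL of saline lowers it from 1.8 to 1.44 mM, still about ten times the highest FPP concentration, so FPP cannot exhaust it. The dilution is modest and identical in every well. The most concentrated working stock, 300 µg/mL, is in saline, so FPP first meets calcium in the presence of cells, just as it does in the project. Any complexing or calcium-dependent toxicity is therefore part of the exposure you need to test, and changing the buffer would make the answer less relevant.

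The readout is adequately fast and sensitive. Propidium iodide enters breached cells within minutes, and each well holds upwards of half a microgram of DNA, enough for a clear lysed signal. Settling and spontaneous leakage also occur in the zero-dose wells, which provide the baseline. Death after the hour would be missed, but your claim concerns membrane integrity during that hour. Twofold spacing locates a threshold only coarsely, yet it is sufficient for choosing the highest tested dose, and quadruplicates should expose a stray well.

Run the plate as written. Take the highest dose at and below which fluorescence stays within the scatter of the saline controls throughout the hour, scaled to the detergent-lysed wells. I am confident that this design fairly represents your project's treatment step.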